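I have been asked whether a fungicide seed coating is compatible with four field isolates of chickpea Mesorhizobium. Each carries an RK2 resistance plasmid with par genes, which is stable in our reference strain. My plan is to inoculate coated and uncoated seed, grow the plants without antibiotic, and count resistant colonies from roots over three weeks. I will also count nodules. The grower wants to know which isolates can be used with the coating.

A hasty report could call an isolate incompatible when its cells are alive and have merely stopped carrying the marker. Some wild bean rhizobia shed the par-stabilised plasmid pGM01 although a reference strain keeps it. Mine is a different pairing of host and vector, so I need to measure its stability. Sparse colonies from a well-nodulated plant might reflect loss on the roots.

First I will grow each isolate alone for roughly 20 generations without antibiotic, plate it nonselectively, and patch about 100 colonies onto antibiotic. Retention is the number that grow divided by the number patched.

For any isolate that declines on plants, I will also patch colonies recovered on plain agar from roots given only that isolate under otherwise sterile conditions. I need both coated and uncoated seed here, as I cannot assume that loss cancels between treatments.

Where retention is close to 100%, I will judge the coating on the selective counts. Elsewhere I will record them as minimums and try fingerprinting colonies from nonselective plates before advising against that combination.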